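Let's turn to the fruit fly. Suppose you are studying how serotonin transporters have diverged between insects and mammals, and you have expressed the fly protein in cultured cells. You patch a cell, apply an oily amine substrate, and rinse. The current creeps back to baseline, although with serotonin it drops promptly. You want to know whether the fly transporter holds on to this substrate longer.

Remember that the cell itself stores oily amines and feeds them back to its transporters. So begin with the bath at pH 5.5, where less amine is uncharged and able to enter. Even then, enough may return to prolong your rinse. Switch straight from substrate into saturating blocker, within a tenth of a second, and compare decay rates with serotonin treated alike. With rebinding prevented, the two may become indistinguishable. Labs disagree on how well this works, and the evidence covers few compounds, so check that your fly protein tolerates acid and that your blocker acts quickly.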